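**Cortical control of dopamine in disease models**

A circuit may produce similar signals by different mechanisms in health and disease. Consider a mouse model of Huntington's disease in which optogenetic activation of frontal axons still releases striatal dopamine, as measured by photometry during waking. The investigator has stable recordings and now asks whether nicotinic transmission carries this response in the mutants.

The antagonist should be delivered at the recording site. Intraperitoneal mecamylamine at 10 mg/kg can more than halve visually evoked dopamine yet miss an optogenetic response that local delivery substantially reduces. A sensory control therefore cannot validate a negative result.

Using an optofluid cannula, which pairs a fiber with a drug channel, measure peaks before and after delivering 0.6 µL of 2 µg/µL mecamylamine over ten minutes. Compare the after-to-before ratio with that from saline sessions in the same animals. Roughly 60% is normally lost, although mutants may differ.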